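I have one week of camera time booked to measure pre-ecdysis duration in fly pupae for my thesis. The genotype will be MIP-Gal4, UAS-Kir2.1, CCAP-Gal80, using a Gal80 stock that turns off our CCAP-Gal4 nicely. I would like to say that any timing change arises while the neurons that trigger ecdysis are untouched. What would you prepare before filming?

Prepare a version with Pburs-Gal80 or Burs-Gal80. Despite its name and its effect on CCAP-Gal4, CCAP-Gal80 only partly represses MIP-Gal4 in the trigger neurons of abdominal neuromeres 1–4, so Kir2.1 could still affect them. They co-express bursicon, and either bursicon line represses your driver there, though you should expect neuromeres 8–9 to stay silenced. The evidence is qualitative and larval, so confirm it at pupal ecdysis using MIP-Gal4, your chosen Gal80 and UAS-mCD8-GFP. Start filming once the trigger cells stain for CCAP without GFP and your targets remain labeled.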